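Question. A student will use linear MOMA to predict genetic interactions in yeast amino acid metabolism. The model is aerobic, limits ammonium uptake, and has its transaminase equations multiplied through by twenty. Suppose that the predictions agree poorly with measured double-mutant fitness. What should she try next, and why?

Model answer. Her objective adds quantities that can each be resized without altering the system described. The minimum of such a sum can move when nothing physical has changed.

Here the transaminases carry a twentieth of their ordinary flux, so diverting material through them is artificially cheap. Single and double mutants may gain or lose predicted growth, creating some interactions and hiding others. She could easily blame the network and start editing correct reactions.

Linear MOMA, quadratic MOMA and total-flux minimization all depend on coefficient scaling, so swapping among them is no cure. She should minimize changes in metabolite turnover, in which the twenty cancels. This means splitting reversible reactions, summing each intracellular metabolite's production, and minimizing the total absolute deviation from wild type under the knockout constraints. Scale independence is guaranteed, but the evidence for improved accuracy is thin. She should run growth-maximizing flux balance analysis alongside it, and expect both to miss most interactions.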